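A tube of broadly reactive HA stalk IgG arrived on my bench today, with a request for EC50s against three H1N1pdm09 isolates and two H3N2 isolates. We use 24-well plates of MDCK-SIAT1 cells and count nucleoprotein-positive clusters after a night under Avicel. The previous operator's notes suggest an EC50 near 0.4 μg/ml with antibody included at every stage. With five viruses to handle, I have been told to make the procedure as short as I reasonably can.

The antibody must go into the overlay at full final concentration. Its reputation as a fusion blocker tempts me to keep only the premixing step, but it can also keep infections from expanding into clusters. Removing it after adsorption could cost about an order of magnitude in apparent potency. Premixing is the step I may be able to lose.

I'll adsorb 30 to 60 focus-forming units per well for an hour at 37°C, aspirate, and apply 0.5% Avicel carrying threefold dilutions from 20 to about 0.009 μg/ml. At 18 hours I'll stain, accepting only foci with five or more cells. Percent inhibition is 100 × (1 − treated/untreated), fitted against log concentration.

Support for the shortcut is slim, so one isolate of each subtype first gets triplicate continuous, overlay-only and washout curves, with washout extended to 40 μg/ml. I'll drop premixing only if overlay-only and continuous EC50s agree within replicate variation. A much higher washout EC50 would show that antibody is needed during replication. Timing and focus size go in the report.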